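A measurement that gathers several contributions overstates whichever one it is named for. Bacterial protein that survives protease treatment of host cells is called injected, although protein in engulfed bacteria survives too. A cell line that engulfs more may therefore only appear to receive more injection.

Similarly, mass gained early in mitosis is called biosynthesis, although the cell is also swelling. Solutes entering with the water probably add to its weight, making it seem to build new material faster than it does.

**Worked case**

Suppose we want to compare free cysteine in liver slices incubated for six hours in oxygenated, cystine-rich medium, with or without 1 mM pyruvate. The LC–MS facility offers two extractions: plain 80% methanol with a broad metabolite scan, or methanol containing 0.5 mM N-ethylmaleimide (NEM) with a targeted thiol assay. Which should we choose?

Trapping one form of a molecule can draw in others, inflating the total as engulfed protein and solutes would. Here the addition is cysteine reversibly bound to pyruvate. In cultured cancer cells, even mild NEM releases it and can wholly mask sequestration, so suspect a false negative in slices.

Choose plain methanol, and measure 1DC and 3GC, the irreversible conjugates that living cells form from cysteine and triose phosphates. Validate these relative surrogates in slices by varying cystine and checking that triose phosphates stay constant. Sequestration should lower both, raise the pyruvate adduct 2MTDC, and leave Cys–NEM undiminished in a companion slice.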